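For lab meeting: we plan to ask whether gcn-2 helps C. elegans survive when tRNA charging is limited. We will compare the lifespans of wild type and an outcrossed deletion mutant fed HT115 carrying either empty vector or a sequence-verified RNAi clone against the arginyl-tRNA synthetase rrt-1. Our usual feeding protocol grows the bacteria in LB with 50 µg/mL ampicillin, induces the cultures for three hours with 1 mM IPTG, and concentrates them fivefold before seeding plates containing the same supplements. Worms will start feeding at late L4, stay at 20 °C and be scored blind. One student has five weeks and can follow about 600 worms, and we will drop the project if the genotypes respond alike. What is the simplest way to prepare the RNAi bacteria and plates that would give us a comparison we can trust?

Since a negative result ends the project, we should ask how the genotypes could respond alike even if gcn-2 matters. Outcrossing, sequence verification and blind scoring deal with the main worries about background, clone identity and observer bias. Starting at late L4 avoids developmental arrest. Ampicillin does break down, but inducing under selection and seeding a concentrated lawn onto IPTG plates should deliver plenty of double-stranded RNA.

What we haven't established is whether that dose limits charging to a degree that GCN-2 can help with. The synthetase is essential, so strong knockdown might stall translation regardless of genotype. We could then see a large, convincing RNAi effect in both strains and wrongly give up. Alternatively, enzyme made before L4 might persist and leave charging barely affected, so simply weakening the treatment is also a gamble.

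Diluting the RNAi bacteria with empty-vector bacteria lets us cover a range at little cost, and is easier to control than lowering IPTG. Two genotypes on four foods gives us 600 / 8 = 75 worms per group. We lose some sensitivity to subtle differences, but no longer stake the project on one dose, and five weeks leaves no room for a lifespan pilot.

So let's grow, induce and concentrate both cultures as usual, match their optical densities, and seed our usual plates with empty vector alone, one-tenth RNAi, one-third RNAi or undiluted RNAi. We'll keep the total bacteria constant, make the mixtures afresh for each seeding, and run everything together on three plates per group, testing for a genotype-by-dose interaction in survival. As our one precaution, we'll collect worms from spare plates after two days for rrt-1 qPCR, so that failed or unequal knockdown cannot pass for a negative.

If gcn-2 is protective, we expect the mutant to fare worse relative to its own control, probably most clearly at an intermediate dose. We can't confidently predict which dose, but similar responses throughout, with knockdown confirmed, would be reasonable evidence against a large effect.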